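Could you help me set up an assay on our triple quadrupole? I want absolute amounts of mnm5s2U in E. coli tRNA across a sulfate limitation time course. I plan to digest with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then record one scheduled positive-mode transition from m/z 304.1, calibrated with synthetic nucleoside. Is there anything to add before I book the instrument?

Add a scouting run. In negative-mode work on E. coli tRNA, this digest is known to give mnm5s2U as free nucleoside, a few percent of resistant dinucleotide, and an unknown share of a product 154 Da heavier than the nucleoside. That needs checking in positive mode, and your single transition would never show the extra forms.

Run one digest in full scan and search the entire chromatogram for m/z 304.1, 458.1 (the +154 product, starting at ±0.2) and 610.1 (the dinucleotide). Confirm candidates by isotope pattern, modified-base fragments and absence from an enzyme-only blank, then add transitions for them. Little dinucleotide does not by itself mean full recovery.

If both extras are negligible, keep your calibration. Otherwise, the first thing to try for a total is dividing each area by its own response factor and summing. Assuming equal responses makes that semiquantitative. Check that the total holds across enzyme doses and times, and measure recovery from a known amount of modified oligonucleotide.

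Meanwhile, monitor all three forms and report free mnm5s2U as an uncorrected lower bound.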